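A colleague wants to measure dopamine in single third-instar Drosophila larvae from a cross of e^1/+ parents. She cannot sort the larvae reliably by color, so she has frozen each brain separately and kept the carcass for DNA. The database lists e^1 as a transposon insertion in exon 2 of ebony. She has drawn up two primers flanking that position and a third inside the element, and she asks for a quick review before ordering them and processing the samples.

Her design assumes that the stock matches its annotation. However, e^1 flies can give a wild-type-sized product across that site, and the actual lesion is unresolved. Her flanking primers would probably call every larva wild type, which is wrong for about three quarters of them. The third primer cannot rescue this: even if a junction amplifies, homozygotes keep the supposed wild-type band and look heterozygous.

Results are mixed between laboratories, so she should first amplify the site from her own dark homozygous adults beside wild-type controls. Matching bands rule out the assay, without implying that e^1 is functional. The three-primer design is appropriate only if she confirms the insertion.

Since she simply needs loss of ebony function, I recommend restarting with e^11, which has a deletion of about 500 bp and no detectable Ebony protein.

1. Locate the deletion by comparing overlapping amplicons across the gene in homozygous e^11 and wild-type adults, then sequence the shortened product.
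2. Place primers outside both breakpoints. A 950 bp wild-type product becomes about 450 bp in homozygous mutants, and heterozygotes give both.
3. Test known heterozygotes with the single-carcass extraction, because the short product can dominate and hide the long one.
4. Outcross to the control background for about six generations, then intercross and check that genotypes approach 1:2:1.
5. If loss of the product needs verifying, use a western blot. Ebony mRNA can be elevated in e^11, so quantitative RT-PCR could condemn a good stock.
6. Confirm key phenotypes independently, for example by RNAi, because the two alleles may behave differently.

To salvage the frozen e^1 samples, she could sequence both parental stocks for a tightly linked polymorphism and validate it on known genotypes. Future e^1 crosses could use a larval-visible balancer, although many balancers carry ebony mutations themselves.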